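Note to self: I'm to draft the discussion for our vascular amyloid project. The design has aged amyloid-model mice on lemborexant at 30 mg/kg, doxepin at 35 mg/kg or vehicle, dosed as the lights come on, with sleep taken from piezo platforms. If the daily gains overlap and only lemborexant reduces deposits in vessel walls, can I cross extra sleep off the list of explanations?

I can't do that from these platforms. They judge sleep by breathing and movement, and they overcredit this doxepin regimen more than lemborexant. Overlapping gains could hide unequal time asleep.

I need simultaneous EEG/EMG in some of our mice under vehicle and each drug, on our schedule, with balanced order and washouts. The match stands only if the confidence interval excludes an EEG sleep difference between drugs that is substantial against the gain.

I'll request those recordings. Meanwhile, my draft will say "piezo-estimated sleep," and duration stays on the list.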